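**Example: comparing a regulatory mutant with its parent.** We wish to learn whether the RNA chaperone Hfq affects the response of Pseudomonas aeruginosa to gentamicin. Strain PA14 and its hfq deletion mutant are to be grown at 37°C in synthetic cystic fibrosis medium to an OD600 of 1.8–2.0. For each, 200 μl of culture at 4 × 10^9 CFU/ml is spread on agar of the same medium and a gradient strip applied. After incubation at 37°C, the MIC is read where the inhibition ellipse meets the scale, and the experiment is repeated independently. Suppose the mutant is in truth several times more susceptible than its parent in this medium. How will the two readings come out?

Let's follow a cell onto the plate. It leaves a dense culture, where growth is slowing, and lands on fresh, aerated medium of the same composition. Gentamicin arrives as the cell resumes growth and energy-dependent uptake. Any tolerance from the flask should fade, so overnight we are mainly measuring whether growing cells can withstand the drug.

Our cell has plenty of neighbours, since we spread 8 × 10^8 CFU, far above a standard inoculum. Could crowding hide the difference? It would have to protect the mutant several times more than the parent. The cells begin at less than roughly a monolayer, both strains are plated equally, and neither should appreciably destroy gentamicin. We may get higher readings and hazier edges, but the gap should survive.

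A cell lacking Hfq also grows more slowly, so an early reading could mistake a faint lawn for inhibition. That would exaggerate the difference, and we can avoid it by reading once both lawns are established.

We therefore expect a larger ellipse for the mutant, meeting the strip at an MIC several times lower than that of PA14, give or take a dilution step. These are comparative values for this medium and inoculum, so clinical breakpoints do not apply.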